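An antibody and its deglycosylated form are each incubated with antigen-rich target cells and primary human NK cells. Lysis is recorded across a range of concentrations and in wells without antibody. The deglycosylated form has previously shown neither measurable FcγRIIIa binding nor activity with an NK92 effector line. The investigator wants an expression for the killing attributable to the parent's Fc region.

Write parent lysis as P(c) = B + F(c), where B is natural killing and F is Fc-driven killing at concentration c. The control gives D(c) = B + R(c), with R its residual activity. Thus P − D = F − R, which equals F only when R vanishes.

Negative binding and NK92 results cannot establish that, because primary cells are much more sensitive. R can emerge at roughly 200-fold higher doses and approach two-fifths of F by 1 µg/ml. Therefore, measure B without antibody and report both P − B and D − B across the titration.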